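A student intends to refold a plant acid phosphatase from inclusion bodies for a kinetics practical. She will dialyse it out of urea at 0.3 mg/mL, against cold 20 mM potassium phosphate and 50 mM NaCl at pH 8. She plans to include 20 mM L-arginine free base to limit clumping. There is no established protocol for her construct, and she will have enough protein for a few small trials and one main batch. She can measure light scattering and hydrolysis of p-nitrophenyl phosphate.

Question 1. Why does it matter whether she sets the pH before or after adding arginine?

Answer. The two orders give different buffers. If she sets the phosphate first, the free base then raises it to about pH 10–10.5. If she adjusts last, the protein refolds at pH 8. The extra alkalinity can contribute to protection against aggregation, so the routine final adjustment can defeat her purpose in adding arginine. Whether it does so for this phosphatase is unknown, and that is her reason to try both.

Question 2. How should she set up the comparison?

Answer. She should bring the phosphate and salt to pH 8.0, record the reading, dissolve 3.48 g/L arginine free base, and record it again. Arginine hydrochloride would not serve, as it does not raise the pH. She then divides the buffer, leaves one part untitrated, and returns the other to pH 8 with acid. Equal aliquots of the same protein solution go into separate cold baths for the same length of time, for example 16 hours. Any change of bath must keep each aliquot in its own condition. Afterwards she mixes each sample and reads its turbidity, spins out the aggregate, and assays the supernatant. Both assays must run at the same pH, in buffer strong enough to absorb the carryover, or a difference in reaction conditions could pass for a difference in folding. Total activity is activity per millilitre multiplied by the volume recovered.

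Question 3. How should she choose the buffer for the main batch?

Answer. Total activity decides, because a clear solution can still contain inactive protein. If both aliquots fail, she should lower the protein concentration or screen other additives. Otherwise, she should leave the main bath untitrated if that condition recovers more activity, and use pH 8 if it recovers the same or less.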